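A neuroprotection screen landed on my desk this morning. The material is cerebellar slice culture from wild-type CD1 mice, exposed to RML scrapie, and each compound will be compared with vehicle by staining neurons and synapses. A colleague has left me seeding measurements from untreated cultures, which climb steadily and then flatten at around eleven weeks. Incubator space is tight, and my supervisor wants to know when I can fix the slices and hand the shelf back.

The natural first move is to fix everything at week 12, just after seeding activity flattens. But that curve tracks prions, and I need lost neurons. In wild-type slices, much as in the mice, detectable loss trails the plateau by roughly nine to ten weeks. At week 12, a good compound and a useless one would probably look alike.

So I will ask for the shelf for at least 24 weeks, which sound cultures can survive, and keep a reserve batch. I will sample every four weeks, saving most replicates for days 140 and 168 and naming day 168 as the main comparison. My readout will be the granule layer area positive for Rbfox3 and Syn1, averaged over three fields per slice.

Before scoring any compound, I must see infected vehicle slices drop below age-matched mocks. Without that gap I can conclude nothing about protection. The onset is only loosely established, so my earlier harvests will double as a pilot showing whether future screens can finish sooner.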